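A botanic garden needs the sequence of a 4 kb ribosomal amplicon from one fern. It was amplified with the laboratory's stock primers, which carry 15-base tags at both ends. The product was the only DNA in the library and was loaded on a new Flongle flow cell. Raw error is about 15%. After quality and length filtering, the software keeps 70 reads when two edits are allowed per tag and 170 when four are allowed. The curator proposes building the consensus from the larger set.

The choice follows from where an accepted read can originate. Let n be the number of reads from the target and a(k) their chance of acceptance with k edits allowed. Let m be the number from other tagged specimens and b(k) their chance of being mistaken for the target. The expected misassigned share is approximately

f(k) = m b(k) / [n a(k) + m b(k)].

In a pool of noisy amplicons, raising k increases b as well as a. Damaged tags and chance matches admit other specimens' reads, which can spoil a consensus. That is why pooled work with such tags starts at two edits.

Here the library held one product and the flow cell was new. Thus m = 0, and f(k) = 0 at either setting. The additional hundred reads come from the same PCR and merely have less accurately read tags. The curator is right to use them, since extra depth usually helps to average out random errors.

The work proceeds in the ordinary way.

1. Keep all 170 filtered reads, and trim their adapters, tags and primers.
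2. Cluster them or search a reference library to confirm that they are fern sequences. Broad primers can amplify fungi living on a frond. Such reads would carry the same tags at any tolerance, so remove them by identity.
3. Build a draft from the fern reads.
4. Align those reads to the draft and polish with a model suited to the flow cell and basecaller.
5. Inspect weakly supported positions, particularly homopolymers and indels, where systematic errors can survive high coverage.
6. To judge whether depth is sufficient, rebuild from repeated random subsets of 30, 60 and 120 reads, and compare with an independent sequence if one is available. Collect more data if accuracy is still improving.

Tightening the tag match would discard more than half the data without excluding any other specimen.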